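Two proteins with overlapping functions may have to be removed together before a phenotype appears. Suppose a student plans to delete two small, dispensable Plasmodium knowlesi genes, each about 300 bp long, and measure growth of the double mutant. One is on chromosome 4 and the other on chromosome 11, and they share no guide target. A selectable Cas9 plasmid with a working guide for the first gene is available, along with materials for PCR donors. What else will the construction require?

The genes lie on different chromosomes and have no target in common, so the existing guide can cut only one of them. A second guide is required.

There is a case in which an extra guide can be spared. When one continuous region of up to about 10 kb is to be replaced in P. knowlesi, a single central cut can serve, because the edited share of survivors falls only gradually as the arms move away from it. Using 800 bp arms in place of 400 bp then recovers much of the loss. In that design, however, both arms flank the same break on the same chromosome. No increase in their length will cause a cut at a separate locus.

The student should therefore make two ordinary deletions.

1. Keep the guide for the first gene, and choose a unique guide within the second. Confirm its target and PAM in the strain being used.
2. Make a separate PCR donor for each gene, omitting the guide target. These genes are so short that the arms will lie close to the cuts, where 400 bp works well.
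3. Transfect the first donor with its Cas9 plasmid, select, and allow the culture to recover.
4. Isolate clones and test for both donor integration and loss of the first gene. A junction band from the bulk culture does not show how many parasites are edited.
5. Before reusing the same drug, obtain a clone that has lost the first Cas9 plasmid and is sensitive again. Otherwise, the drug cannot select for uptake of the next plasmid.
6. Repeat the transfection with the second guide and donor, then clone again and verify both loci.
7. Compare growth of the double mutant with that of the parental line under matched conditions.

The materials to order are one new guide and primers for two conventional donors.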